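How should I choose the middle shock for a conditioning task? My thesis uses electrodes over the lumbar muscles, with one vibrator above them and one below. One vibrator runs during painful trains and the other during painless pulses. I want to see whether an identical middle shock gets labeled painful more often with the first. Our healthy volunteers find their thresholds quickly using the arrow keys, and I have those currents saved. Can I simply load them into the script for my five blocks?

The usual choice is to replay the saved threshold stimulus, but it tends to hurt far too often once the script delivers it. Losing control, losing predictability and being sensitized by painful trials may all contribute. Even after aiming below threshold and dropping from five pulses to three, you may get pain on a large majority of trials where you expected a small minority. With a yes-or-no outcome, a slight excess in intensity is enough.

Start with a scale on which −50 means nothing felt, 0 means pain threshold and +50 means the worst pain imaginable. Keep calibration close to the task, including vibration at a neutral location. Ask volunteers to bring five pulses, each lasting 0.5 ms and separated by 5 ms, to −5 or below. At the resulting current, use a single pulse as the painless shock, seven as the painful shock and three at most as the middle shock.

Next comes the part that matters most. Run a pilot in which the script slips middle shocks unpredictably among conditioning trials. Work out the percentage rated above zero for each vibrator, and average the two. You want roughly 50%. If you are well over, try a −10 target or a two-pulse middle shock. Those are untested suggestions, so run another pilot, and extend the painful train if it has stopped hurting.

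Repeat calibration between blocks, keeping the middle shock equal for both vibrators, but do not expect repetition or habituation to cure the bias. Record each block's current, average ratings and percentage painful. Higher currents accompanied by higher ratings suggest that volunteers are turning it up too far.

Report the within-person difference between vibrators, because a rate above 50% could come from calibration alone. Support for this recipe is narrow, mostly from healthy young women, and it may not transfer to patients, different pulse timings or automated staircases.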